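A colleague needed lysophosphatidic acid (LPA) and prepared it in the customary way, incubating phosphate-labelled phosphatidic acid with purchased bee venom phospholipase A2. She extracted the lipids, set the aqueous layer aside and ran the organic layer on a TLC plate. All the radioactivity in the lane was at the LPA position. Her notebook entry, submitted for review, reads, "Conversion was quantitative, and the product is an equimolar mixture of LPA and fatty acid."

Signing this off could overstate the yield and miss a third lipid. The commercial enzyme can dephosphorylate some LPA, probably through a contaminating phosphatase. The resulting monoglyceride has lost its label, so the autoradiograph cannot reveal it.

She should separate inorganic phosphate from LPA in the saved aqueous layer by chromatography. Phosphate counts, minus those of a no-enzyme control, divided by input counts give the fraction degraded. She should also run the extract beside a monoglyceride standard in a neutral-lipid solvent and stain with primuline. Her stated composition holds if both signals are negligible, but yield should come from the LPA actually recovered.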